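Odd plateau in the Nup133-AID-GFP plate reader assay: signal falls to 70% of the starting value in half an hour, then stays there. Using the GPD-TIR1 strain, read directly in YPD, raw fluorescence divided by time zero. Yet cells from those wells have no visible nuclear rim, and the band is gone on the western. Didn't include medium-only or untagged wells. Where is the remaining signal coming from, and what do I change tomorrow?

The remaining signal is almost certainly background, mostly from YPD, which fluoresces strongly in the GFP channel, with some from the cells themselves. Your western and microscopy agree that depletion worked. Nup133 is not very abundant, so it could easily account for only 30% of the starting reading.

For tomorrow:

1. Grow and read the cells in synthetic complete medium, ideally without riboflavin and folic acid. Use a black, clear-bottom plate, starting at an OD600 of about 0.3 to 0.5.

2. Run medium alone, the untagged TIR1 parent and your tagged strain in triplicate, each with auxin and with vehicle.

3. Take a few baseline readings, then measure fluorescence and OD600 every three to five minutes at fixed gain.

4. Subtract the medium blank from both measurements, divide fluorescence by OD, and subtract the equivalent value for untagged cells. Only then normalise to time zero.

The plateau should now sit near zero. If it stays clearly above the untagged control, probe a whole blot with anti-GFP for a free GFP fragment near 27 kDa, which would fluoresce without marking the rim. If untreated cells are barely brighter than untagged ones, use flow cytometry or rim intensity for the kinetics.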